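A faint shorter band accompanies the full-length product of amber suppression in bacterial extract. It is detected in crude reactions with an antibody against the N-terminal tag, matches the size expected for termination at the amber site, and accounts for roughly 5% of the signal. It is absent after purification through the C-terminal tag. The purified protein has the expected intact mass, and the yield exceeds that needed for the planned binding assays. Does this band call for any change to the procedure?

No, the procedure needs no change. The band is almost certainly the normal truncation product formed when release factor 1 terminates translation at the amber codon before the suppressor tRNA can read it, and roughly 5% indicates efficient suppression. It carries the N-terminal tag but lacks the C-terminal one, which explains why it appears in crude reactions and disappears on purification.

With the expected intact mass and more than enough purified protein, you can proceed to the binding assays. Keep the C-terminal purification step in future preparations, since that is what removes the fragment.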